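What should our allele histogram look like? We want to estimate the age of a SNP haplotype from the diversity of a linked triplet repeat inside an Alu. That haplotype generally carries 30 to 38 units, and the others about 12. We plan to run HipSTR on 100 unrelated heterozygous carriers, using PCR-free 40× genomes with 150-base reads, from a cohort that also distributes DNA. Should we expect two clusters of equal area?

Best answer: People will warn you that stutter inflates diversity, but PCR-free libraries largely take care of that.

Equal areas require something else, namely that both classes be equally easy to detect. If an observation counts only when it captures an object whole, large objects are undersampled, and the histogram reflects the method as well as the population.

A 12-unit allele leaves a read 114 spare bases, while a 38-unit allele leaves 36, from which you must subtract both anchors and any adjoining run of adenines. Alu flanks make the remaining reads harder to use. This is probably why HipSTR often reports the short allele alone in people like yours. Expect an oversized short cluster and a depleted long one, with perhaps two thirds of genotypes differing from what long-read amplicons would give. You could mistake the false short homozygotes for recombinants or large contractions, and your age estimate would inherit the mistake.

Being shorter than a read doesn't make an allele measurable, so use the genomes to identify haplotype carriers and order DNA for all 100. Run long-range PCR from unique flanks and obtain some 3,000 nanopore reads through the repeat each, under a single basecalling model. Call them with TRGT, and inspect the reads and gel for anyone who still shows two short alleles, as PCR can favour those too. Deep nanopore data can still miscount, so compare a subset with fragment analysis before feeding the lengths into your dating model.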